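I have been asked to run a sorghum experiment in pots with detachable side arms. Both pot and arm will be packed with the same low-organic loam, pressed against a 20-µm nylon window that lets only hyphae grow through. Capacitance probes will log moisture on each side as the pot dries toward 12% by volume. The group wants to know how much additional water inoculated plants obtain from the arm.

A side window is still mesh. Quartz sand at 11–12% would pass water freely, but in drying loam the mesh restricts flow despite tight packing. Simply subtracting my controls could credit the fungus with water that would have moved anyway through continuous soil. First I'll dry fungus-free cores with and without mesh at matched evaporation rates, reading tensiometers 1.25 cm above and below the mesh level. If the potential difference is larger with mesh, I'll use the retention curve to predict arm moisture both ways and report depletion against both baselines.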